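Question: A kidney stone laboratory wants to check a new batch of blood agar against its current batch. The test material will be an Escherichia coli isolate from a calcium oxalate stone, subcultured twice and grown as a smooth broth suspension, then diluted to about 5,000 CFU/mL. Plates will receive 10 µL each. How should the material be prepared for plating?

Model answer: Plating a small volume of stone-derived material raises the question of whether everything present can reach the detector. Anything held behind a barrier is undercounted, as may happen when a fine membrane stops lipid carriers from passing between cultured cells.

With actual stones, brief grinding probably leaves organisms inside mineral fragments. Low counts then slip below detection, which makes a short bead beating the better preparation.

That explanation requires an enclosing solid. These bacteria have been subcultured away from the stone and are already free in liquid, so beating has nothing to release.

Ordinary mixing is therefore correct. Vortex the suspension briefly, spread 10 µL on triplicate plates from each batch, and incubate them together overnight at 37°C. Expect about 50 colonies per plate, and compare mean counts and colony appearance.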